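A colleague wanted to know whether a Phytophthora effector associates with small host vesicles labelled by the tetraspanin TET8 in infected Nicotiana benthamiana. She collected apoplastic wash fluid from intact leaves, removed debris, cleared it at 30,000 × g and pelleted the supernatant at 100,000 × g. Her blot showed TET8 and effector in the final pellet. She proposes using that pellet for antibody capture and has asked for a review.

Go ahead with capture from the 100,000 × g pellet. It is the usual source of small extracellular vesicles and suits this question.

A 30,000 × g clearing spin becomes costly when leaves are homogenized and clathrin or Ara6 is used to retrieve endocytic compartments. Effector then co-purifies mainly from the slower pellet, probably because it holds larger endosomal structures, some still bearing clathrin. Her material was washed from the spaces between intact cells. Endosomes stay inside those cells, so that reason for changing fractions does not apply.

The ordinary workflow is sufficient.

1. Collect wash fluid gently from equal masses of infected and mock-treated leaves. Check intracellular markers to confirm that handling has caused little cell breakage.
2. Keep the fluid cold, remove debris and repeat the existing clearing and 100,000 × g spins identically for every sample.
3. Resuspend the final pellet without detergent and reserve some as input.
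4. Capture with an antibody against an exposed extracellular loop of TET8. Run an equal portion on beads carrying an unrelated antibody.
5. Wash without detergent, elute, and blot input, unbound material and eluate for TET8 and effector. Record both total recovered effector and effector divided by captured TET8.
6. Probe for an abundant soluble apoplastic protein, which should be absent from the eluate. Repeat capture after detergent treatment to ask whether effector recovery depends on intact membranes.

Her present blot shows only that the two proteins sediment together. The pathogen releases vesicles of its own, and these can land in the same pellet, so the capture she proposes is needed. Specific recovery across independent preparations would support association with the small TET8-positive vesicles she has collected. To claim that the effector is inside them, she should add protease treatment with and without detergent.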